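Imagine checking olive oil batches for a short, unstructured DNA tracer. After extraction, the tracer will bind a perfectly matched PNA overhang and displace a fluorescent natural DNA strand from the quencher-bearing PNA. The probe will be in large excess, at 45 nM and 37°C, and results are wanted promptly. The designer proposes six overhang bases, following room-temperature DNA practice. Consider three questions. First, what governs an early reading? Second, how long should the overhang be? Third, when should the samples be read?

1. Fluorescence accumulates as tracer displaces the labelled strand, so early readings depend on both amount and speed.

2. Choose ten bases. In the sequence family characterised, rates keep rising past six, only approaching 10⁵ M⁻¹s⁻¹ at ten. Strong PNA–DNA pairs and the elevated temperature are suspected of causing this.

3. Initially allow roughly 10 to 30 minutes. Then follow six-, eight- and ten-base pairings to completion beside a tracer-free control. Stay with ten unless a shorter one equals its speed, and read samples from the measured time to 90% of final fluorescence.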